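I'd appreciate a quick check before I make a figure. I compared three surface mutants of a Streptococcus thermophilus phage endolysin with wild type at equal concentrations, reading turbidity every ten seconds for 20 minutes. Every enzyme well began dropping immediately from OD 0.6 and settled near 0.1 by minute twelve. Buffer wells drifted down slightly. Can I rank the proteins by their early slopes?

Yes, go ahead. Short runs mislead when an impaired variant is still in its lag, which can exceed an hour, as recording ends. Flat or unfinished traces would call for three hours or more, with lag and maximal rate reported separately. Yours all started at once and finished by minute twelve, so nothing was cut off.

Correct for the buffer drift, fit a line to each curve's steepest early stretch, and plot those rates relative to wild type with their replicate spread. Note that no lag was resolved, and keep your 20-minute protocol.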